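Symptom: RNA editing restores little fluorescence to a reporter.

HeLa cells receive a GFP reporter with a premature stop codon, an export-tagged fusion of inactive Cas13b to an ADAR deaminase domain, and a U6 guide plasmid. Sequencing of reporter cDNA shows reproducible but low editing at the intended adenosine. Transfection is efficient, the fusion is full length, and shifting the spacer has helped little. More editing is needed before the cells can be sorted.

Likely cause: The editor is short of guide in the cytoplasm. U6 transcripts remain largely in the nucleus, and an export tag on Cas13b does not overcome this. Screening more spacers leaves that shortage in place.

Remedy: Express your best spacer from a modified U1 cassette, so that the guide is capped and exported. The editor can stay as it is.

1. Begin with about 400 bp of human U1 promoter.
2. Make adenosine the first transcribed base.
3. Put a 30-nucleotide spacer and then the direct repeat in place of the whole snRNA body. Retain neither stem-loop 4 nor the Sm site, which drives nuclear re-import.
4. End with the roughly ten native downstream nucleotides and the U1 3′ box, instead of a polymerase III terminator or polyadenylation signal.

Confirmation: Run the same spacer under both promoters, each with a matched non-targeting guide. Reporter editing may rise around threefold, but support comes mainly from transiently transfected reporters in human lines, so measure your own improvement before planning the sort.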